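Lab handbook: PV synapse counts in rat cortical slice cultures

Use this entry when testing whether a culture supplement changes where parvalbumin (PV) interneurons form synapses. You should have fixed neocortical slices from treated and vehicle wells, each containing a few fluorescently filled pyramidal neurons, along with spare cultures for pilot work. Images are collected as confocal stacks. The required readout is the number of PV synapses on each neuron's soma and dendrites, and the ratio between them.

1. **Stain for PV, synapsin and GABA-A receptor α1 alongside the fill.** This choice matters most. Gephyrin, the customary marker, goes undetected at something like 20–30% of somatic PV synapses and 10% of dendritic ones in mouse cortex, so requiring it depresses the ratio. These values are provisional and may not hold in rat cultures.

2. **Pilot the receptor stain.** The completeness of α1 labeling is unknown. Consider γ2 if culture age or treatment alters subunit composition.

3. **Set size and brightness cutoffs from background.** Repeat the analysis with looser and stricter values, since faint puncta are easily lost.

4. **Score in three dimensions.** The PV bouton must touch the neuron, contain synapsin and face a receptor punctum on that neuron's surface. Start by allowing up to 0.15 µm between edges. Touch alone admits boutons that synapse on neighbors.

5. **Log any gephyrin staining after scoring.** Never use it to discard a contact, as that selects against somatic synapses and small boutons. Intrabodies and better resolution do not remove the problem. An unseen scaffold may merely be sparse, and it does not tell you whether the synapse works.

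6. **Move the receptor channel out of register and rescore.** The remaining matches estimate false positives.

7. **Measure false negatives for soma and dendrites separately.** In both treatment groups, identify a subset of synapses independently of the receptor stain, ideally by correlative electron microscopy. The fraction that passes step 4 is the detection rate. A pooled rate would leave any compartment bias intact.

8. **Correct each count before forming the ratio.** Use (scored synapses − false positives)/detection rate. Do not take a rate from elsewhere, because coverage can vary greatly even between cells.

9. **List total and receptor-confirmed contacts by cell and compartment.** A supplement effect appearing in only one of these may reflect a change in labeling.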